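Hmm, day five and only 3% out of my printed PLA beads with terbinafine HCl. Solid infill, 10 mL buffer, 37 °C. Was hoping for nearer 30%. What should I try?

Try the medium first, as it's quickest to fix. Solid PLA is glassy at 37 °C, so 3% in five days is unsurprising and you'll probably need to reformulate, but terbinafine is so poorly soluble near neutral pH that 10 mL could also be saturated.

1. Move some beads into 50 mL of pH 3 citrate buffer for 48 hours. If release jumps, solubility is limiting. Use your usual buffer with 0.5 to 1% polysorbate 80 and replace it daily, in glass because terbinafine sticks to plastics.
2. Run a crushed bead alongside in the same acid buffer. If only that speeds up, the PLA is the barrier. Print smaller beads with 30 to 50% infill and no closed shell, and blend in 10 to 20% PEG 4000 or PVP.
3. Dissolve an unused bead in dichloromethane, precipitate the polymer with methanol and assay the liquid. Low content means your percentage is understated. Printing heat can degrade the drug or may convert it to the less soluble base, which this assay won't distinguish from the salt, so print as cool as you can. To allow for that, use powder heated as in printing to check that your medium can dissolve three times the beads' load.

If porous beads still fall well short of 30%, switch to polycaprolactone, which prints cooler and is more permeable, or apply the drug in a coating after printing.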